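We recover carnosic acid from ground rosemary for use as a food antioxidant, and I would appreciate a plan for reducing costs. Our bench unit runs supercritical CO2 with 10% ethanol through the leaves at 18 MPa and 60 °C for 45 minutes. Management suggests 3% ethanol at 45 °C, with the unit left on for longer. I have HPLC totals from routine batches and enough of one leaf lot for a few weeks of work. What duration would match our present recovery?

There may be no practical duration that does. Extending the time to offset a slower rate assumes that both fluids can reach the same amount of carnosic acid, whereas a weaker one may level off well below it. It may also continue after the stronger one has finished and nearly draw level. The literature shows both behaviors, so the essential measurement is the late part of your proposed recipe's curve.

1. Calibrate the HPLC response down to the concentrations expected in dilute late fractions.
2. Run both recipes in replicate, changing collection vials at 10, 20, 30, 45, 60, 75 and 90 minutes. Continue if product is still arriving steadily.
3. Plot cumulative milligrams per gram of leaf against the solvent-to-feed ratio, F = flow × time / leaf mass. Keep absolute units, because setting each endpoint to 100% erases the difference you need to see.
4. Fit Y = A × (1 − exp(−kF)), with a separate plateau A and rate constant k for each recipe. Use a common A only if the curves meet. A curve that has barely bent cannot yet define its plateau.
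5. Divide the proposed recipe's 45-minute yield by the current one's. Multiply this by the proposed recipe's own 90-to-45-minute yield ratio. If it has already flattened, that gain is around 1.1, so half your usual yield would become only about 55%. If it is still rising, use the measured gain, which can be much larger.
6. Check a low plateau by re-extracting the spent leaves at your current settings. Fresh carnosic acid shows that they were not exhausted.
7. If you need a compromise, vary ethanol, temperature and pressure in a Box-Behnken design with replicated center points. Heating can help at one ethanol level and hurt at another.

Adopt settings with a high plateau, then make your savings by ending the run where it flattens.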